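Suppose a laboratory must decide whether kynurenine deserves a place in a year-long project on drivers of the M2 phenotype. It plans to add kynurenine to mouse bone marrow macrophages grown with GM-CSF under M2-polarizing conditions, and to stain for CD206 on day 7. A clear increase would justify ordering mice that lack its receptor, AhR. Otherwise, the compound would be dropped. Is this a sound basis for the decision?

A day-7 stain would probably eliminate an active compound. Kynurenine does little in these cells by days 6–7, yet raises CD206 and CD8 T-cell suppression by days 9–10. Its downstream product quinolinate produces both effects sooner and more strongly. Compare vehicle with 20 µM of each compound in both windows, and test suppression at five T cells per macrophage.

A late increase would not by itself justify the mice, because this response requires conversion through kynurenine 3-monooxygenase (KMO) and kynureninase. Run all three treatments with and without the KMO inhibitor UPF648. At days 9–10, measure CD206 and viability, and verify that the inhibitor lowers quinolinate in the kynurenine-treated medium. Expect kynurenine's effect to shrink while added quinolinate stays active, which shows dependence on conversion. If quinolinate is itself the active product, rather than an intermediate formed on the way, its targets would be the next thing to study.

The laboratory should keep kynurenine through day 10 and hold the mouse order until the inhibitor comparison is complete.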